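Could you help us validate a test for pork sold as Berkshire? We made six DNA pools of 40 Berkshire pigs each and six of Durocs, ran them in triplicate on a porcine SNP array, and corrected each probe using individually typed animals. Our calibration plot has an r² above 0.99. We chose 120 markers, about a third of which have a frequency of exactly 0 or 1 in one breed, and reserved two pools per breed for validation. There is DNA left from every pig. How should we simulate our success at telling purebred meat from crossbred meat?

Those exact zeros and ones need attention first. An array can miss a rare allele in a pool, and corrected estimates outside the possible range get clipped. Simulated purebreds then never carry alleles that real purebreds sometimes do, so honestly labelled pork could fail more often than you predict. Random error also raises Fst, by roughly its variance divided by between-breed heterozygosity. A high r² can hide both effects, and your reserved pools share them.

1. Individually genotype the pigs from a few pools, preferably animals not used for probe calibration. Calculate Fst against the same data for the other breed twice, once from genotypes and once from pools. The pooled value minus the individual value is your inflation. Obtain it genome-wide and for the 120 markers.

2. Change pooled zeros to ε and ones to 1 − ε. Begin with 0.025, then revise it using the true frequencies of alleles the pools missed.

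3. Move the breeds toward each other. For each resulting frequency f, draw from Beta(kf, k(1 − f)) with k = 200, keeping the first value closer than f to the other breed's frequency. Do this for both breeds. Accepting draws in either direction would merely add noise.

4. Simulate purebreds and recalculate panel Fst. Aim for a drop at least as large as the panel inflation, lowering k if necessary. Then generate crosses from these parents and score the classification.

5. Repeat with herds that had no role in choosing the markers, adjusting them too if pooled. This addresses the separate optimism caused by marker selection.

Report the result as a deliberately cautious forecast, and do not publish the shifted values as unbiased breed frequencies. The adjustment is a heuristic checked only on simulated hybrids, so let your own paired measurements set its strength, especially if any DNA is degraded.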